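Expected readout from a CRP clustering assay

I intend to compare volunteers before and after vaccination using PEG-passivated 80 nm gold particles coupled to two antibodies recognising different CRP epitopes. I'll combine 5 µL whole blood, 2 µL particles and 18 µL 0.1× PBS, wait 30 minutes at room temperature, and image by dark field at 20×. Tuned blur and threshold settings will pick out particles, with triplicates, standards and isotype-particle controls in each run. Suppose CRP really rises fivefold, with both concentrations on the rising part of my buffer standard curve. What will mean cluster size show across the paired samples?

CRP bridges the antibody-coated particles, so more CRP gives larger clusters until antigen excess saturates the binding sites. Both concentrations lie on the rising limb, leaving the question of how blood differs from the buffer standards.

Intact red cells could overwhelm a dark-field image, and pairing would not cancel that masking. However, this mixture is roughly 80–100 mOsm, sufficiently hypotonic to lyse nearly all red cells within the incubation. Their ghosts scatter weakly, whereas 80 nm gold scatters brightly. Released haemoglobin, at roughly 30 g/L, absorbs some green light, but only modestly across a thin slide preparation, and similarly at both visits.

Residual leukocyte debris and nonspecific aggregation by plasma proteins could also add apparent clusters. These need not cancel, because vaccination can change them. To hide a fivefold CRP rise, however, they would have to dominate the detected objects or shift strongly in the opposite direction. PEG passivation and tuned thresholding make that unlikely, and the isotype particles would reveal it.

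Mean cluster size should therefore increase after vaccination, with isotype controls staying approximately flat. The increase need not be fivefold, since clustering is nonlinear and image size includes optical blur. Concentrations read from buffer standards will be approximate, but the paired direction should hold.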